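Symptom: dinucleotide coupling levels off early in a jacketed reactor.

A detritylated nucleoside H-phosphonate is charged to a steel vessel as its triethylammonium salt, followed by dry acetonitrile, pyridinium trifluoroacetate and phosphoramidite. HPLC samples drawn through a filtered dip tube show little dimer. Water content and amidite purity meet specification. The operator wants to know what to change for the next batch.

Blaming the activator overlooks salt that may be lying undissolved, hidden by the vessel and filter. Inspect an unfiltered sample. More activator or ethylthiotetrazole will not correct poor solubility.

If the protecting groups allow, pretreat the next charge in dichloromethane with water (10 equivalents) and dichloroacetic acid (9 equivalents) for 10 minutes, although no trityl remains. Follow with pyridine (18 equivalents), strip the solvent and chase three times with anhydrous acetonitrile. Dissolve the unwashed residue in acetonitrile and couple without additional activator. Experience with this remedy is limited, so confirm it in a vial first.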